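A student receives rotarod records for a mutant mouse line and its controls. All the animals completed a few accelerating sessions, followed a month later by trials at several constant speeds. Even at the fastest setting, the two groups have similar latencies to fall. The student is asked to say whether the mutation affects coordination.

**What is the usual reading, and why does it fall short?** Equal latencies are taken to mean normal coordination, but the earlier sessions may have taught impaired mutants enough to catch up at every speed.

**Doesn't equal practice cancel out?** No. Mutants can gain more than controls from the same sessions, even on a different protocol.

**What should the student do?** Report a null in experienced mice that leaves compensation open. Then request naive littermates, or an unfamiliar challenge such as rapid reversals, with the familiar test repeated at the same age.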